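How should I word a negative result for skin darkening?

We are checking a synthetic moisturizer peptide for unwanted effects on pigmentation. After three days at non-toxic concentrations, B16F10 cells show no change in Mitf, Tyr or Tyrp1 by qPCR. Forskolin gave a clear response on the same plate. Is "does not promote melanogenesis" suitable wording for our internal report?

So far you can only write "no induction alone, potentiation untested". Your peptide will be used on skin, where keratinocytes send αMSH and other cues to melanocytes. Your dish has no keratinocytes, so a peptide that boosts those cues could pass unnoticed. Forskolin drives cAMP production directly, and its success says nothing about that possibility.

To close the gap, run an αMSH dilution series and pick the highest concentration that leaves expression, tyrosinase activity and melanin unchanged. A reasonable first guess is 0.2 nM. Then repeat your 72-hour experiment with vehicle, peptide, low αMSH, and peptide plus low αMSH, keeping the solvent matched and the positive control in place.

The deciding comparison is the combination versus low αMSH. Test the peptide-by-αMSH interaction by two-way ANOVA on ΔCt, and follow any dose-dependent rise with enzyme and melanin assays. You could also use keratinocyte co-culture, although it may miss weaker effects.

Nobody knows how common such hidden activity is, so your peptide may well stay negative. Either way, limit the claim to this mouse cell model.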